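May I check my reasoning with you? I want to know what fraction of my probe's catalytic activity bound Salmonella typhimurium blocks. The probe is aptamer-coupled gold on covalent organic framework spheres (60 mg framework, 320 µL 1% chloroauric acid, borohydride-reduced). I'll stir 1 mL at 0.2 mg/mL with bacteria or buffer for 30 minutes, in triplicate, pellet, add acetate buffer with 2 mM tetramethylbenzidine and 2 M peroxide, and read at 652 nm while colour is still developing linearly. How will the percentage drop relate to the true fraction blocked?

I'll start with the gold, since aggregated particles absorb near 652 nm. Your 3.2 mg of chloroauric acid supplies roughly 1.7 mg of gold per 60 mg of framework, or 5 to 6 µg per tube. In a 1 mL reaction, that gives roughly 0.1 absorbance at most, and anchoring limits any change when bacteria bind. It would matter only if the blue were faint.

Next I follow the probe into the pellet. The spheres should sediment with or without bacteria, so both arms should retain similar amounts of catalyst. Cells bring catalase, but acidic buffer and 2 M peroxide are hostile to it, and it would have to destroy much of that huge excess to mimic blocking.

Finally, the blue product could stick to the solids or oxidise further to yellow, but proportional losses cancel in the ratio, and linear development argues against substantial overoxidation. Suspended spheres and cells add turbidity, which would dilute the drop in raw absorbance but, like the gold's colour, disappears from the slope.

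I therefore expect the percentage drop to approximately equal the fraction of activity blocked. I'd calculate it as 100 × (1 − rate with bacteria/rate with buffer), using each tube's absorbance rise over the same linear interval.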